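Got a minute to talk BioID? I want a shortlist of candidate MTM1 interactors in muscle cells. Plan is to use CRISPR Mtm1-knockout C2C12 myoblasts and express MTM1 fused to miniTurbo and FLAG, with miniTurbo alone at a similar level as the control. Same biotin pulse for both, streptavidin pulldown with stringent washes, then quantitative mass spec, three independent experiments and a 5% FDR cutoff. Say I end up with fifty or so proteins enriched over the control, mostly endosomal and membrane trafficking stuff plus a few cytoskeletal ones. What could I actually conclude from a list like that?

MiniTurbo releases activated biotin that tags lysines on proteins within roughly 10 nm, so it records whatever spends time near the fusion during the pulse. That includes direct partners, other members of a complex, and neighbours on the same patch of membrane. Stringent washes remove most proteins that merely ride along, and your expression-matched ligase control accounts for general labelling and naturally biotinylated proteins.

The fusion is the only MTM1 in these cells, so it's natural to wonder whether the ligase impairs it. To spoil the shortlist, though, the tag would have to misfold MTM1 or send it somewhere inappropriate. I'd then expect mainly chaperones, proteasome components or proteins from an unrelated compartment. You're describing endosomal and trafficking proteins, which is just what should surround a phosphatase that acts on PI3P and PI(3,5)P2, and cytoskeletal hits fit its links to desmin and muscle organisation. That doesn't prove full catalytic activity, but even a somewhat less active enzyme in the right place would label largely the right neighbours. The tag could cost you a partner that binds near the junction, which wouldn't undermine the ones you found.

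So you'd have what you set out to get: about fifty candidate interactors, reproducibly enriched near MTM1 in C2C12 myoblasts, supporting an association with endosomal trafficking machinery and possibly the cytoskeleton. At a 5% FDR on the enrichment test, you'd expect roughly two or three to be statistical false positives. Call them proximal proteins or candidates, since labelling alone doesn't establish direct binding.

I'd rank them by fold enrichment and consistency across the three experiments, group them into known complexes, and take the best five to ten into co-immunoprecipitation or proximity ligation. Knocking down the strongest and measuring endosomal trafficking would then show which ones matter functionally.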